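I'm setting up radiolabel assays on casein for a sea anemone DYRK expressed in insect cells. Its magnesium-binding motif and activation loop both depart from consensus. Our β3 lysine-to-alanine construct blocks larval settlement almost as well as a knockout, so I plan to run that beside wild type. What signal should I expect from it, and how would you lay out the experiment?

Be ready for anything from background to half of wild type or higher. The evidence is limited, but an atypical DYRK can stay that active and still be strongly dominant negative, so settlement cannot identify your inactive control.

Add lanes for a loop tyrosine-to-phenylalanine mutant, changes at the nonconsensus residues, a catalytic-aspartate mutant and a mock purification. Match enzyme amounts, stop reactions while labelling is linear, and replicate enough to distinguish twofold changes. Divide each mock-subtracted signal by the mock-subtracted wild-type signal. Adopt a well-behaved variant near background, even if larvae expressing it settle normally.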